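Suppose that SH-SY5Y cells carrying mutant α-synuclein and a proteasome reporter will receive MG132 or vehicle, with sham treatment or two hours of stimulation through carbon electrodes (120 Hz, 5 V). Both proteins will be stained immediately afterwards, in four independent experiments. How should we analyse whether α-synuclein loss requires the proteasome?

The analysis relies on an inhibitor working during a second treatment. If that treatment undoes the block, continued loss can wrongly clear a pathway of involvement. This is a real risk with bafilomycin, whose LC3-II build-up largely disappears under stimulation for unknown reasons, so that it needs validating in stimulated dishes harvested as stimulation ends.

Here, however, the inhibitor is MG132, which keeps a proteasome reporter elevated in these cells at these settings, and the reporter is already in every dish. Use the ordinary analysis. Treat each experiment as one replicate, and compare the stimulation-induced loss with and without MG132. Undiminished loss alongside an elevated reporter argues against a proteasome requirement.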